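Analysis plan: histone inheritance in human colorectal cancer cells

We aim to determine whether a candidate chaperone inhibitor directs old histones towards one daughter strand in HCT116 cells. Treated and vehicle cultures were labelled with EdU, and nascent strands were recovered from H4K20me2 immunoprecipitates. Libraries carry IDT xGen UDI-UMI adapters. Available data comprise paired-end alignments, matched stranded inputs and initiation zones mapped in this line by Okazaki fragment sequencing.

The natural first choice is (F − R)/(F + R), with F and R denoting forward and reverse read 1 signal. This assumes that read 1 matches the nascent strand. SCAR-seq libraries with our adapters are reported to yield its complement, which would preserve the size of any drug effect while reversing its direction. We will therefore calculate (R − F)/(R + F), after verifying that no upstream script exchanges strands.

Support for the reversal is limited to a methods note citing the manufacturer. We will test it by taking H4K20me2 from MCM2-2A mouse stem cells through identical library preparation and scoring. Strand assignments will be accepted only if this reference shows its established leading bias, negative left of initiation zones and positive to their right.

Preprocessing will start from mouse stem cell settings, which may need adjustment for HCT116. Stranded counts per million in 1 kb bins will be smoothed across 30 bins on each side, input-subtracted and floored at zero. Bins with both strands under 0.3 will be excluded.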